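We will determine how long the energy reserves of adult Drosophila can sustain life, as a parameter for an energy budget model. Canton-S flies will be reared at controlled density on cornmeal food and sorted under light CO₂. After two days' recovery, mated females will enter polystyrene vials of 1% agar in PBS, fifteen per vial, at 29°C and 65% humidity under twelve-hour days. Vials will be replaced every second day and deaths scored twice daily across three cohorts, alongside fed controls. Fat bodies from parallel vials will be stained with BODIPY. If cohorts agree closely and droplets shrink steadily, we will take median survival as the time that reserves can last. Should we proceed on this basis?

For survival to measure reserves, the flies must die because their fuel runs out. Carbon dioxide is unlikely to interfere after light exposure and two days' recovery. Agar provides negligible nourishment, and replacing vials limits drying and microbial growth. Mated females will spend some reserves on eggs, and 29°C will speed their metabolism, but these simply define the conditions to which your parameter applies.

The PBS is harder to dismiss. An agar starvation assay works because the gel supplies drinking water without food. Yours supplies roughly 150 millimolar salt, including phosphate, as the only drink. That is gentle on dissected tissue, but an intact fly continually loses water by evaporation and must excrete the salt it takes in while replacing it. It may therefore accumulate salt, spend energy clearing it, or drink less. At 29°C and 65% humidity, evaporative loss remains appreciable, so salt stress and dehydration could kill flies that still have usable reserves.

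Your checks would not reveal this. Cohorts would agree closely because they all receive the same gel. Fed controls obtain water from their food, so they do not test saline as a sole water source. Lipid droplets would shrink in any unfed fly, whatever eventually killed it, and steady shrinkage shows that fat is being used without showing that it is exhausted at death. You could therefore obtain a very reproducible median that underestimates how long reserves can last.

Is excess salt the only way the gel could matter? Taking away food also takes away magnesium, calcium and trace metals, and PBS replaces none of them. Deionised water would remove the sodium load but leave that shortage, so a median on water agar would rest on another untested assumption. The closest thing to withdrawing energy alone is a fly diet's mineral base with the nutrients left out. If flies last longer on that than on PBS with no extra fuel, their deaths on PBS cannot have reflected reserves alone, whether salt, pH or missing minerals is responsible.

I would not proceed with PBS as the sole medium. Run each cohort in parallel on PBS, water and the salts, trace metals and buffer of the chemically defined holidic diet, all at the same agar concentration. Leave out the buffer's acetic acid and match its pH, so that calories cannot explain a difference. Also assay triglyceride and glycogen near death. Take the longest median as your parameter, specific to that medium, and call it a lower bound if usable stores remain.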